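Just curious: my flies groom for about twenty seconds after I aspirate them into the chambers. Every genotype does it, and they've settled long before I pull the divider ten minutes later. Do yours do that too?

I don't keep flies myself, but yes, that is completely normal. Aspiration tumbles them about and deflects their bristles, and that sort of mechanical stimulation readily triggers grooming.

Since every genotype does it and it ends well before you pull the divider, it shouldn't affect your comparisons. Ten minutes is a sensible settling time, so carry on as you are.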